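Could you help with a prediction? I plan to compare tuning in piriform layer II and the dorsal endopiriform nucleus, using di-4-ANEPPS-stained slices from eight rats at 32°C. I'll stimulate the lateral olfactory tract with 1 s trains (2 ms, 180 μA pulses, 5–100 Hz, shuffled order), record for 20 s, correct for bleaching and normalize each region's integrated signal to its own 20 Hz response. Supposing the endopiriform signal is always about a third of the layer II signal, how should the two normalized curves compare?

Let's write the layer II response as L(f), making the endopiriform response L(f)/3. When we divide each by its own 20 Hz value, the third cancels and both become L(f)/L(20).

We should consider pulse count, since our trains contain anywhere from 5 to 100 pulses. That could strongly shape the curves, so we can't attribute their shape to frequency alone. But both regions are driven by the same trains, and separating the curves would require their ratio to change with frequency, which we have supposed it doesn't.

What about leftover bleaching error? An additive offset matters three times as much in the weaker region, especially over a 20 s recording. It would need to be an appreciable fraction of that signal to bend the curve. If the one-third ratio holds for our corrected integrals, we are left mainly with extra scatter.

So the two normalized curves should overlap, both passing through 1 at 20 Hz, with the endopiriform curve probably noisier. The threefold amplitude difference disappears, so we should report the unnormalized responses if we want to show it.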